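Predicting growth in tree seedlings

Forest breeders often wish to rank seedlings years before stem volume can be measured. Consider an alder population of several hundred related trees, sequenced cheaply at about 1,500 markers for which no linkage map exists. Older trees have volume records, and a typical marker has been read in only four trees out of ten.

Most analysts first conceal some known genotypes, impute them, and settle for marker averages when median R² approaches zero. That test measures only genotype recovery. Trait models combine all markers, and individually feeble estimates can still convey relatedness. Indeed, random forest imputation tends to outperform averages most in sparse data, where its recovery scores are lowest.

Instead, complete the genotypes both ways, excluding phenotypes, and select the version that better predicts held-out stem volumes across matching, repeated folds. The supporting evidence comes from cereals, so this check is especially necessary in trees.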